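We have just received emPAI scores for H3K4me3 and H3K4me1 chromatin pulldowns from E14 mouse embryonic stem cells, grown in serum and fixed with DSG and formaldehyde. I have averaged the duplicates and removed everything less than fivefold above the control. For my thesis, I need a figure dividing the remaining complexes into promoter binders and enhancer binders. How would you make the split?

Most people would pick the stronger pulldown and trust complexes whose subunits agree. Use that provisionally, but put PRC1 and PRC2 in a separate, flagged group regardless of score. Recovery reflects marks throughout a protein's territory, and Polycomb territory stretches around repressed promoters, with little of either mark. Expect nearly equal scores, with PRC2 narrowly and wrongly landing among enhancer binders, while PRC1 may land opposite. Subunits share chromatin, so their agreement offers no protection. No general cutoff is established, so show the ratios and check close calls against ChIP-seq.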